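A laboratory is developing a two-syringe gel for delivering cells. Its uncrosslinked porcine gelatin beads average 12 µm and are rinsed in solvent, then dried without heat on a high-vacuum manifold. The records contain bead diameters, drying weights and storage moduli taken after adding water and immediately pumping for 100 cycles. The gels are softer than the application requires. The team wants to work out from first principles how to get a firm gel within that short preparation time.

Stiffness develops when shear brings hydrated bead surfaces together. Suppose mixing runs for N cycles at frequency f, and the surfaces need a time t after first touching water to become sticky. As a rough picture, the number of useful cycles is N − f × t, with a floor of zero. A rest of length r before mixing cuts the delay to t − r, or to zero if the rest is long enough.

At one cycle per second, the whole opportunity lasts 100 seconds, so the team must either shorten t or supply a rest. High vacuum lengthens t even without heat, which drying weights cannot reveal. The procedure follows from this.

1. To shorten the delay, dry a thin, ventilated layer for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. Confirm stable mass and seal it without any vacuum finish.
2. For powder already dried on the manifold, allow 60 minutes in water before mixing.
3. Check wetting with a 20 µL water droplet. Absorption should take about one second, and several seconds signals trouble. This indicates wettability but does not measure t itself.
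4. Mix 400 mg of beads with 1.6 mL of water between syringes at 25 °C, using 100 cycles at one per second.
5. Read the storage modulus at once on parallel plates at 25 °C, 1 Hz and 0.5% strain.
6. If wetting is slow or stiffness low, run three samples mixed immediately and three rested for an hour. Recovery identifies hydration as the limit, so retain the rest for that batch.

Keep cycle count, bead size and air fixed throughout, since air equal to the water volume can raise stiffness about tenfold.

The lost-cycle picture is plausible but unproven, and the drying evidence covers only one gelatin. Steps 3 and 6 test whether it applies to another.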